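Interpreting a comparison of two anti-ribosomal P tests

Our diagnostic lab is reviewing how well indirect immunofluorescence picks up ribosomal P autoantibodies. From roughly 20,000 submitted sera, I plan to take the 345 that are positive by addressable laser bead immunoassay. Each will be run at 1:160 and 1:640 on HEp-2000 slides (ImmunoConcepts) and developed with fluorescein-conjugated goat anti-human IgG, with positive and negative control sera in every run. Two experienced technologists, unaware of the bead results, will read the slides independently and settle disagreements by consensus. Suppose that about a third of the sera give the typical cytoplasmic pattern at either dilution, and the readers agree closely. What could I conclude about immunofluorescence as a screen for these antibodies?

A third of 345 is about 115 sera detected and 230 missed, giving a detection rate of 33%, with a 95% interval of roughly 28 to 38%. Close agreement between readers makes inconsistent reading an unlikely explanation for so large a gap.

The main question is whether the bead positives are real. They make up 1.7% of submissions, so even a small false-positive rate matters. A rate of 0.5% would contribute about 100 sera and raise the true sensitivity of immunofluorescence to about 47%. Reaching a useful 90% would require about 217 false positives, nearly two thirds of all bead positives, and almost all the missed sera. That is possible if results crowd just above the cutoff, but it is the less likely explanation for a validated assay. Beads present concentrated, accessible antigen, whereas fixed cells may present the epitope poorly, so real antibodies can readily be missed.

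Dilution is a smaller concern. Weak antibodies may fall below visibility at 1:160, but screening at 1:80 gains only twofold and would have to recover about 195 of the 230 misses to reach 90%. A prozone is unlikely to hide many sera in a washed assay read at two dilutions fourfold apart. Coexisting antibodies may also obscure the typical pattern, although that is a real limitation of the screen in routine use.

The supported conclusion is that immunofluorescence on HEp-2000 slides at these dilutions is an insensitive screen, recognising only about a third of bead-positive sera. Absence of the cytoplasmic pattern cannot exclude anti-ribosomal P, and a specific immunoassay should be ordered when it is clinically suspected. The figure should be reported as sensitivity relative to the bead assay, and immunoblotting some discordant sera would refine it. It does not establish specificity, or mean that the missed sera are negative for antinuclear antibodies.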